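When does a missing signal mean a missing ability? In maps of where a bacterial regulator binds DNA, one strain can seem to lack sites found in another. Some appear once the regulator is induced more strongly, probably because less of it is activated in that strain. A single test strength can thus turn a difference of degree into apparent absence.

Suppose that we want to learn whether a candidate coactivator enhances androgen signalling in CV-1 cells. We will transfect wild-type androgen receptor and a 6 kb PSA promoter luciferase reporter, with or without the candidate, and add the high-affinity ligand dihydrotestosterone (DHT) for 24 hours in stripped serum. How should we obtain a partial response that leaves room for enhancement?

The design needs a modest input, and an input judged modest by some other measure may never reach the readout's threshold. DHT corresponds to the bacterial inducer, and the promoter to a site that appears only under strong induction. A subnanomolar dose chosen from binding affinity could leave both groups at baseline, and the coactivator would be dismissed.

Androgen reporters can need much more hormone than affinity suggests, depending on the promoter. In the related COS-7 line, PSA can climb from almost nothing at 1 nM to strong induction at 10 nM, while a simple tandem-element reporter already works well at 1 nM. Findings differ between laboratories, and for CV-1 this is only a suspicion. Pilot both reporters with vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM DHT. Fit the curves with the slope free, and test the coactivator at doses on the measured PSA rise.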